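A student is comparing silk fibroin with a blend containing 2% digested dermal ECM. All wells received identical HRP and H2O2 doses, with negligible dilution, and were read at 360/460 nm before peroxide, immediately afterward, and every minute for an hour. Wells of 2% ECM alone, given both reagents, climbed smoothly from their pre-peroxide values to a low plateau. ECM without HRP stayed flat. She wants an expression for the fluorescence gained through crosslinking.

Write a reading as F(t) = A + X(t) − L(t), where A is the initial background, X is fluorescence from new di-tyrosine, and L is any background lost. At the start, X and L are zero, so F(0) = A. It follows that F(t) − F(0) = X(t) − L(t).

Subtracting the baseline therefore underestimates X whenever L is appreciable. This happens with ECM that dims in the presence of HRP and peroxide. Its signature is an ECM-only trace that falls for roughly ten minutes before turning upward, and such a trace must be zeroed at its minimum, tmin.

Her ECM had both reagents, was read often enough to reveal a dip, and rose from the outset. Thus tmin = 0, and the drop, F(0) − F(tmin), is zero. The flat enzyme-free wells give no drift to correct either. Zeroing at the minimum reduces to the ordinary expression:

X(t) ≈ F(t) − F(0).

She should subtract each well's own pre-peroxide reading, average the replicates, and compare the silk and blend curves as usual.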